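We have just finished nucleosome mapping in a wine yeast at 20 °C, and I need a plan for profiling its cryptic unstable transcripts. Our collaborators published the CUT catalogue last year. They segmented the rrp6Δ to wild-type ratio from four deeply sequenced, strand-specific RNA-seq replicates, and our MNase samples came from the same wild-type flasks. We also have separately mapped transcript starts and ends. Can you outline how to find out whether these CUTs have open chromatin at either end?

The usual approach is to average occupancy over the entire catalogue, and its weakness is that it trusts every label. When a list comes from less sensitive measurements or unlike cultures, it may include transcripts that are not stabilised by losing Rrp6. These can add a 3′ dip of their own, so such a list needs retesting and splitting.

Your catalogue, however, was called from deep, replicated, stranded measurements of that response, using the very cultures that supplied your chromatin. Retesting would repeat the selection already made. Use the whole catalogue as follows.

1. Align the MNase reads to the assembly used for the catalogue, so that the coordinates agree. Normalise each library for depth, check that replicates look alike, and average them.

2. Take a 500 bp window centred on each CUT start and another on each end. Reverse the minus-strand windows. Do not stretch transcripts to a common length, because that distorts nucleosome spacing.

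3. Calculate mean occupancy at each position over all the CUTs.

4. Build equivalent curves for protein-coding genes and stable noncoding transcripts. These show what clear depletion looks like in your digests.

5. Compare the catalogue boundaries with your separately mapped sites. Expect starts to agree better than ends, and replot on the mapped sites where you have them.

6. Wherever you see a trough, check whether it coincides with a neighbouring gene's promoter or terminator. Consider nuclease bias as well, since MNase favours AT-rich DNA.

7. Report the curves as the profile of CUTs in this strain at 20 °C. If the 3′ trace is featureless, state that there is no well-defined depleted region, because variable termination could obscure one. The averages alone will not tell you how any pattern is produced.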